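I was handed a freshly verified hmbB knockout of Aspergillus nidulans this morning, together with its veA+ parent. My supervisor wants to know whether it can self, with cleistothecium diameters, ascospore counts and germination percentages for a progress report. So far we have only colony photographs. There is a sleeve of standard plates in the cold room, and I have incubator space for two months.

My habit would be to use those plates and tape them after two days. With an hmbB knockout, though, that would give me tiny, almost empty bodies and a yield perhaps hundreds of times too low. Leaving standard plates untaped would be no better. It seems to want partial oxygen restriction, which deep agar under an unsealed lid is thought to supply. The parent will fruit anyway, so it cannot tell me whether I chose well.

I will therefore pour 40–45 mL per 9 cm dish for both strains, using complete medium and a parallel minimal set. After confirming that the knockout is also veA+, I will inoculate single spots so the edges stay free. The dishes go into complete darkness at 37 °C, with no tape, film or airtight box.

The basis for this is narrow, and the oxygen part is inference. I can test the setup by running the standard plates alongside, both taped and untaped.

I need separate dishes for weeks two, four and six, and I must watch for drying. Spore numbers should climb roughly tenfold between harvests, from around a thousand per body, while viability slides from about one in a hundred to none. I will build the report around week four.

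At each harvest I will search the perimeter for the few large cleistothecia, score them apart from the miniatures and note how common each kind is. Then I will clean, measure and crush at least ten, one at a time, counting under the microscope so that reddish granules do not pass for ascospores.

For germination I will spread at least 100,000 mutant spores, pooled if necessary, and calculate 100 × colonies / spores plated. The parent should show bodies of roughly 200–300 µm, with upwards of 100,000 spores and about a third viable.

Every figure will carry its agar volume, closure, age and sampling position. I should not expect normal viability even from the big ones.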